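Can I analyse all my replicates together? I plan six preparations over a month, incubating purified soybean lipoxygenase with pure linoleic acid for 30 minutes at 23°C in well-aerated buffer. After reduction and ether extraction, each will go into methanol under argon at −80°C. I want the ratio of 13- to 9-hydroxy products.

Your samples will wait for unequal times, which matters whenever something in the vial can still react, because the oldest then drift furthest. Even a supposedly quenched protein complex can lose its disulfide link during workup, probably because a buried cysteine escapes the blocking agent.

The lipoxygenase version of this needs a surviving epoxide. With α-linolenic acid, a 15,16-epoxytriene apparently persists through a neutral half-hour incubation and ether extraction, unlike the fleeting leukotriene A4. Storage methanol then slowly turns it into equal amounts of two 9-methoxy-16-hydroxy artifacts.

Your substrate, though, is linoleic acid. It has only two double bonds, and forming that kind of epoxytriene takes at least three. The products you are comparing are ordinary hydroxy dienes, which keep well in methanol. Store them as planned, run all six in one HPLC session at about 235 nm, and calculate one ratio per independent preparation.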